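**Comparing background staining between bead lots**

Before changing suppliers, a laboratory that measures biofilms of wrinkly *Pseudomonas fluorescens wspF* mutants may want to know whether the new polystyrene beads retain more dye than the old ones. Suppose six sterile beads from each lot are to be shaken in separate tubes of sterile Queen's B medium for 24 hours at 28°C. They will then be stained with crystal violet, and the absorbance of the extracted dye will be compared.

A direct comparison of means answers this question. Rinse and stain all twelve beads alike, wash away unbound dye, and extract each in the same volume of solvent. Read the extracts at about 590 nm against a solvent blank.

Interpretation takes more work when the beads carry bacteria. A shaken culture of a sequenced wrinkly *wspF* clone can produce a substantial minority of smooth colonies, a finding based on bench experience with one clone. Since crystal violet stains all cells and matrix, the signal from such a culture cannot be assigned wholly to the mutant. Those experiments call for plating the inoculum and bead harvest and reporting wrinkly and total counts separately.

In the present comparison, both beads and medium are sterile. No population exists in which smooth cells could be inherited or arise, and the retained dye is simply the background of plastic soaked in medium. Subtract the old lot's mean absorbance from the new lot's mean, and report that difference with its confidence interval as the change in background staining.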